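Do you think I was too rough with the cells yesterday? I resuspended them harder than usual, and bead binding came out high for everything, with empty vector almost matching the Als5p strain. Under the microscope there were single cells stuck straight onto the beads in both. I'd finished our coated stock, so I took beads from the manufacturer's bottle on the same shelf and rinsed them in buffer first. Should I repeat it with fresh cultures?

I suspect the beads rather than your pipetting. Those from the manufacturer's bottle were presumably uncoated and unblocked, and rinsing wouldn't change that. Bare beads, especially tosylactivated ones, can bind yeast without any adhesin, which fits single cells sticking in both strains. Fresh cultures alone are unlikely to help.

1. Check the bottle's label for the surface chemistry.
2. Coat and block a new batch by your usual protocol, typically overnight for tosylactivated beads, and make some with BSA only.
3. Test both strains on coated, BSA-only and bare beads, using the same cultures throughout. Als5p can bind BSA too, so empty vector is your key negative.

If empty vector binds only the bare beads, you have your explanation and can exclude yesterday's run. If it also binds the coated ones, check the blocking, then restreak the control from frozen stock.

Do keep handling consistent in the repeat. Force activates Als5p, so even pelleting and gentle resuspension can raise its binding, though that wouldn't explain the high empty vector.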